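Dear colleague,

Normal serotonin in a rat's orbitofrontal cortex, three months after a local chemical lesion, might persuade you that the lesion failed. Yet serotonin can fall steeply and then return, probably as fibres regrow. Living tissue can undo a successful intervention before we come back to it. Now to your question:

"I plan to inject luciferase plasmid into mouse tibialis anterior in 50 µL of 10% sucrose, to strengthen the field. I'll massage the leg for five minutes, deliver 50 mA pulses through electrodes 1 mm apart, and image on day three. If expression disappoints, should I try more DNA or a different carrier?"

You too would be altering a tissue and then leaving it time to recover. Your counterpart of depleted serotonin is lowered conductance, which makes a fixed current produce a stronger field. It recovers far faster, probably because ions enter and the fluid disperses. About 40% of the drop is gone in one minute and all of it by five, so you could reject a carrier that had worked.

Earlier sampling would vindicate the rat's lesion, but you must move the treatment itself. Before changing any ingredient, drop the massage, since even a minute's wait roughly halves expression. Measure baseline conductance, and arm the stimulator with room for twice the baseline voltage. Then inject, centre the electrodes in the bolus and pulse immediately. Divide delivered current by voltage, and if the result isn't below baseline, check timing, placement and leakage.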